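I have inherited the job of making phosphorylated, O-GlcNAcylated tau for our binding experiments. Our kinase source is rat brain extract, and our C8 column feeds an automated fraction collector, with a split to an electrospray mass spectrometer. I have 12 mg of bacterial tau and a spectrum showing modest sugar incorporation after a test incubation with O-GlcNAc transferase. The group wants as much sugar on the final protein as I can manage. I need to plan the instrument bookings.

I must run the column before tau meets the extract. C8 enriches the glycosylated protein, but that separation disappears after phosphorylation, and a different detector cannot restore it. So I will glycosylate, collect narrow fractions and keep those with the largest mass gain, counting 203 Da per sugar. The poor fractions get desalted, glycosylated again and rerun. Extract comes last, with 10 µM PUGNAc to inhibit its O-GlcNAcase. Using it first might add somewhat more sugar, but would leave me unable to enrich. Using it last should cost little overall phosphate.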